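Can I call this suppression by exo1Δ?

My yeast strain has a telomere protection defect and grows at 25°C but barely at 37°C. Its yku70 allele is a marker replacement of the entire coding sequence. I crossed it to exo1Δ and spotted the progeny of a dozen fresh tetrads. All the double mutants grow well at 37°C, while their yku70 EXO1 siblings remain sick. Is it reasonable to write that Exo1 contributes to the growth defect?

Many temperature-sensitive alleles make an unstable protein, so anything that replenishes it can look like a meaningful rescue. With those alleles, especially mutagenic ones, you blot at restrictive temperature first, because even independent isolates may each have regained the protein.

Your allele, however, removes the whole coding sequence. There is no Yku70 to stabilize, and blotting for it would add nothing. Read the cross normally: better growth consistently follows exo1Δ among siblings. Go ahead and report that Exo1 contributes to the defect, showing the sibling spots together.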